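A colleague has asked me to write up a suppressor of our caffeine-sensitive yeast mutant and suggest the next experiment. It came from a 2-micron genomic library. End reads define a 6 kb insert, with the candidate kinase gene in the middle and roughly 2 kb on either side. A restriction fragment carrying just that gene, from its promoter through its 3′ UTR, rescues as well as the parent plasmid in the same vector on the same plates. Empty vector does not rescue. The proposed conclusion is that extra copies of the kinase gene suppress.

I want to be sure which protein these plasmids make. A dosage interpretation can go wrong when a library fragment ends within a coding region, so that the vector supplies a new tail. A tagged subclone can then appear to confirm the hit because its end is modified too.

Here the gene has about 2 kb of genomic DNA on each side. Translation begins and ends at its own codons, well away from either junction. The subclone is a plain piece of that DNA, so it already shows what the complete, untagged gene does. Its matching rescue also shows that the neighbouring sequences are unnecessary.

I will therefore accept the proposed reading and write that the kinase gene, expressed from its native promoter on a high-copy plasmid, suppresses the caffeine sensitivity. The figure will show the insert map and the existing plates.

For the next experiment, I will suggest putting a known inactivating substitution into the rescuing subclone. If rescue disappears while protein abundance holds steady, we can add that suppression requires kinase activity.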